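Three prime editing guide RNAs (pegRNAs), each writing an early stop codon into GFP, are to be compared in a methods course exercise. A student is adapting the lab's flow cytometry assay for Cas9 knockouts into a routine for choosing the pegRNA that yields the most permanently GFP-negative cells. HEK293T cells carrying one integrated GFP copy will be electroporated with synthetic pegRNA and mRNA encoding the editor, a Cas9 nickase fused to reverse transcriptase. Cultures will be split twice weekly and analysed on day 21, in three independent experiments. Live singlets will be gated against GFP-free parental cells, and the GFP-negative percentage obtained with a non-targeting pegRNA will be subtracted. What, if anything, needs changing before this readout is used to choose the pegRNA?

The main thing to establish is whether a cell that is dark on day 21 is permanently dark because of the pegRNA. Existing GFP protein lingers after editing, but with a half-life of about a day and roughly daily division, three weeks is ample to clear it. The editor could also suppress transcription just by binding the gene. However, you are delivering mRNA and synthetic guide, which will have decayed and been diluted long before analysis.

Prime editing differs from Cas9 cutting in that it first writes only one strand, leaving a mismatch that can be repaired either way. Replication and repair settle that within a few divisions, so it too will be resolved. With one GFP copy, there is no second allele to mask a successful edit.

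Some dark cells may carry indels or other unintended changes instead of the stop codon. That would matter if you were ranking precise editing, but you want permanent GFP loss, so those cells rightly count. Likewise, if translation restarts beyond an early stop and leaves cells fluorescent, the pegRNA has done less of what you want, and gating against parental cells will score it accordingly.

Spontaneous silencing of the reporter also produces dark cells, but the non-targeting culture undergoes the same electroporation and passaging and measures that background. Subtracting it slightly understates editing among the initially green cells, by a common factor within each experiment, so the order is preserved. Losing GFP should carry little growth penalty, and any lasting difference in survival is part of the yield you are choosing on. Routine splits carry over far too many cells for random drift to move the percentages much, and three independent experiments will show whether a lead exceeds variation in delivery.

None of these gives a reason to change the readout. Use it as planned, and choose the pegRNA with the highest background-subtracted GFP-negative percentage across the three experiments.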